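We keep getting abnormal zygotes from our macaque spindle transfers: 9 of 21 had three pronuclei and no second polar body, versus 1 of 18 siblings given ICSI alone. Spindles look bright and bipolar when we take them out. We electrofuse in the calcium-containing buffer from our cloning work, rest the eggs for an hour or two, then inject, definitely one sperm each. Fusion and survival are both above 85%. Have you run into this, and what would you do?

This looks like premature activation from the electrofusion. The pulse lets calcium in, so meiosis resumes during the rest, before the sperm arrives. If the second polar body then fails to form, both maternal chromosome sets stay inside, giving three pronuclei with one sperm.

I'd switch to HVJ-E, the inactivated Sendai envelope. Dip each karyoplast briefly, place it snugly against the cytoplast opposite the first polar body, and allow 20 to 30 minutes for fusion. Wash well, rest for about 30 minutes, then inject. If you must electrofuse, use calcium-free sorbitol or mannitol buffer with about 0.1 mM magnesium, rinse the eggs through it to limit calcium carryover, and give the weakest single pulse that works. Inject soon after fusion, since this reduces activation without reliably abolishing it.

The next suspect is residual cytochalasin, which blocks polar body extrusion and which your ICSI controls presumably never saw. Keep it around 5 µg/ml, limit exposure, and wash through at least three clean drops. Check that your recovery medium hasn't inherited cytochalasin or 6-DMAP from the cloning protocol. Spindle damage during transfer is less likely, but hold the drops at 37°C, since looking good at removal says little about what happens afterwards.

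The quickest check is to image the spindles again just before ICSI. Anaphase or telophase at that point confirms premature activation. If you can spare eggs, pulse a few without injecting and look for meiotic resumption or pronuclei, and give a few others only the cytochalasin exposure, usual wash and ICSI. Three pronuclei in that second group would implicate the drug.

Next run, inject only eggs still at metaphase II and keep sibling controls. Exclude the three-pronuclear zygotes from transfer, because they are probably triploid even if they cleave nicely.

If eggs still activate with HVJ-E, shorten the rest. In mice, handling can activate them, and injecting first, then exchanging spindles immediately, may help. Results vary between labs and may not carry over to macaques, so compare both orders on sibling eggs before adopting it.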